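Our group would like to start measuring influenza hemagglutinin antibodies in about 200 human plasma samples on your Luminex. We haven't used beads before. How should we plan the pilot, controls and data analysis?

I would start with two or three pilot plates using 12 to 16 plasmas spanning the expected responses, then fix the protocol before testing all 200. Choose trimeric recombinant HAs matching the vaccines or infections of interest, and book instrument training, confirming which magnetic beads the reader supports.

Couple each HA to its own bead region by EDC/sulfo-NHS chemistry, comparing about 1, 5 and 10 µg per million beads in amine-free buffer. A commercial kit is easier if it covers your strains. Titrate clarified plasma in eight fourfold steps from 1:100 in PBS with 1% BSA and 0.05% Tween 20. Incubate 50 µL with 1,000 to 2,000 beads per region for an hour, shaking in the dark at room temperature. Wash on a magnet, add anti-human IgG-PE at about 2 µg/mL for 30 minutes, wash again and read at least 50 beads per region. Compare single and multiplexed beads, and repeat on three days, aiming for between-run CVs below 20%.

Every plate needs blanks, a pooled reference dilution series, and high and low controls, all frozen in single-use aliquots. Include antigen-free beads in every well, plus beads carrying an irrelevant protein with the same tag and trimerization domain to reveal background. Nearly all adults have influenza antibodies, so use IgG-depleted serum as your negative.

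For the study, choose two or three dilutions from the pilot and run them in duplicate, allowing roughly 12 to 18 plates. Couple enough beads for everything plus 30% for repeats. Randomize groups across plates, but keep each person's samples together.

Overlay the unscaled pilot curves before choosing a readout. If they share a plateau, fit a five-parameter logistic curve to the reference's median fluorescence, interpolate samples within its reliable range, and multiply by dilution. Check that dilutions agree, and rerun samples at the common ceiling more dilute. Plasmas can also plateau at very different heights, a real difference that EC50s and scaling samples to their own maxima erase. If yours do, rank them by area under the background-subtracted curve over a fixed log-dilution range, or by log(HA-bead signal / antigen-free bead signal) at about 1:100 if that performs as well. Check your choice against a quantitative ELISA on a subset. Analyze log values separately for each HA, since arbitrary units aren't comparable across antigens. If you need functional evidence, add hemagglutination inhibition or neutralization on a subset.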